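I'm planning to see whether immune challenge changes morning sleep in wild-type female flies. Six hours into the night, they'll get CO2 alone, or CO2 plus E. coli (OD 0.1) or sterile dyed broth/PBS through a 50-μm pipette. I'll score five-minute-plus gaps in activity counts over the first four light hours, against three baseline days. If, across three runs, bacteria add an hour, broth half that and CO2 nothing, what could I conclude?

Let's line up what each group gets. All the flies have night-time handling and CO2, the broth group adds a wound and fluid, and the bacterial group adds E. coli on top. Each fly's baseline accounts for its usual morning sleep, and the flat CO2 result tells us that anaesthesia and disturbance contribute little.

Now, our monitor sees only movement, so could a wounded fly simply be too impaired to register? To mimic sleep, the injury would have to produce repeated five-minute stretches without a count, six to ten hours after injection. A 50-μm puncture seals quickly, and properly injected flies generally walk normally well before then, so substantial debility is unlikely. More importantly, both injected groups get the same puncture. Even if debility explained the entire half hour with broth, we would still have the extra half hour with bacteria.

Would that subtraction really work? It could fail if bacteria made the flies too ill to move, or greatly worsened the wound. But ordinary laboratory E. coli at this modest dose is well controlled by wild-type flies, so incapacity that morning is also unlikely. We can check using the counts we already have: activity per waking minute should be roughly preserved if they are sleeping more, and should fall if they are struggling to walk. We should also exclude any flies that never resume activity. Provided the bacteria are in the same dyed broth/PBS and injected at the same volume, the comparison is well matched.

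So we could conclude that night-time bacterial challenge increases morning sleep, by the standard inactivity definition, in these females. The full treatment adds about an hour, sterile injection adds about 30 minutes, and the bacteria account for roughly 30 minutes beyond that. The intermediate broth result fits a milder response to sterile injury and injected medium.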